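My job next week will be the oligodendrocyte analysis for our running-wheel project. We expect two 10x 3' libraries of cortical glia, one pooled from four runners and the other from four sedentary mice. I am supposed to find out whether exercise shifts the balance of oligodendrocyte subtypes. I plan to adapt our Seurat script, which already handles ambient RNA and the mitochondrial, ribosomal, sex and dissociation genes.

What could still separate these cells besides running? I need to allow for Cmss1 and Cdk8. Both can sit higher across the glia of a single library and warp the subclusters. None of the script's lists covers them, and I can't count on the ambient correction to erase the offset.

My best bet is to add them to `exclude` now. Our libraries may turn out fine, but the edit is too cheap to need a trial run. Once I have subsetted the oligodendrocytes and run `SCTransform`, I'll insert `VariableFeatures(oligo) <- setdiff(VariableFeatures(oligo), exclude)` just above the PCA call. That preserves the counts, so I can still plot both genes.

It also means that they could appear in my differential expression table, where they would be tempting. But "runner" here also means four particular mice and one particular preparation. I couldn't tell an artifact from true expression. I'll make the edit today and keep both genes off our list of exercise effects until we have replicate libraries.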